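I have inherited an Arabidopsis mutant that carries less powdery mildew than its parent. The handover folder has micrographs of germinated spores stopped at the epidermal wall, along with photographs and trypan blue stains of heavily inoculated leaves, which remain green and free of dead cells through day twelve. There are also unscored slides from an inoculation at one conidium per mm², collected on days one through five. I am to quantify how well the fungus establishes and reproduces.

The leaves are still alive twelve days after a heavy inoculation, and that decides my approach. I would distrust a light dose and an early count if this mutant yellowed or died back several days into infection. In such plants, having few spores can delay the response beyond harvest, and I would need a dense inoculation scored later by area. Here a high dose and ample time have produced no necrosis, while the micrographs point to a block at entry.

The existing slides are therefore the right material. Well-separated spores let me follow each infection individually.

I will first score the fraction of germinated conidia that penetrate and form secondary hyphae. Next I will measure hyphal length per colony through day four, and count mature conidiophores per isolated colony on day five. I will report establishment separately, since the few colonies that get through might grow normally. After averaging within each plant, I will compare mutant with parent and confirm the outcome in a fresh inoculation at the same density.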